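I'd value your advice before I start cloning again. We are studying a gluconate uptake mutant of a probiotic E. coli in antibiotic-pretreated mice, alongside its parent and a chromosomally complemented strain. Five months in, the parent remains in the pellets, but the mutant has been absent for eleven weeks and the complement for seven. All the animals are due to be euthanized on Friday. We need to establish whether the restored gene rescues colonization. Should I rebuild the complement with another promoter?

Wait until you have cultured Friday's intestines. Pellets report shedding, and a complement that stops appearing in them can still match its parent inside the mouse. Hidden loads can reach tens of times the fecal limit or more. The evidence comes from one strain background, so test yours directly.

Take a last pellet from every animal, especially the negative ones. Then collect proximal small intestine, ileum, cecum and colon contents without mixing them. Weigh, homogenize, dilute and plate each on your fecal selection medium. CFU/g equals colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), and substituting one colony gives each detection limit. Confirm colony identity wherever pellets and contents disagree.

Report loads and positive fractions by segment, and compare strains with Kruskal–Wallis and Dunn's tests, remembering that nonsignificance does not prove equivalence. Assess rescue of shedding, load and distribution separately. If the complement resembles the parent where the mutant falls short, you may have nothing to rebuild. If all its segments are blank, report it as undetected at those sites and limits.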